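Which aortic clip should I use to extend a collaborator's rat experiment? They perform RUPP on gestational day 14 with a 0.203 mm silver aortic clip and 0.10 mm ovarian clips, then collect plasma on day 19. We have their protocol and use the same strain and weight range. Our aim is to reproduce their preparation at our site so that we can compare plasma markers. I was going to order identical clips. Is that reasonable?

Clip size needs rethinking when an experiment calls for a specified, moderate fall in aortic flow, because conventional gaps nearly occlude the vessel when applied. Your aim is to reproduce an existing preparation, so go ahead with the identical 0.203 mm clip. Widening it would change the insult and could change the hypertension, undermining your comparison.

Follow your collaborator's placement and timing, state the gap, and describe the restriction as severe. Afterward, make the usual checks of blood pressure, fetal survival and hindlimb function, since substantial fetal loss and occasional paraplegia accompany this model.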